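When you test corneal sensitivity with a filament in tear-deficient rats, the blinks that you count can reverse the result. One week after both lacrimal glands (extraorbital and intraorbital) on one side are removed, that eye blinks less than the sham-operated eye while the filament presses, but often blinks just after release. Sham eyes rarely blink on release. Counting any blink around the touch as a response therefore makes the dry eye look hypersensitive, and hides its reduced response during pressure.

**What is known of why**

The cause of release blinks is unknown, so don't call them pain or artifact. The drop in pressure blinks coincides with a loss of epithelial nerves. Reduced sensation from that loss is one possible explanation, but the response could instead be delayed until after release. Neither the pressure score nor the pooled score is established as the true measure of sensitivity.

**What to do**

A workable method is to restrain the rat and press the central cornea ten times per eye with a 0.008 g von Frey filament. Expect sham eyes to blink during roughly half of the presses.

For each press, record separately whether the eye blinks during pressure and whether it blinks immediately after release. Keep the hold and the release window consistent. To settle these timings, try pilot videos that show both the filament tip and the lids.

At each time point, report the percentage of presses with a pressure blink, with a release blink, and with either. This last, pooled score counts each press only once.

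Dry eyes also blink more spontaneously, so compare release blinks with blinks in equally long unstimulated windows. Don't use spontaneous blinking or capsaicin responses to confirm mechanical hypersensitivity: both are raised at one week, while pressure blinks are reduced.

**Where it applies**

The reversal is established only at one week, in male Wistar rats with the opposite eye as the control. It is absent at four and eight weeks, when pressure and pooled scores both exceed sham. Whether it occurs in mice, in milder dry eye or with Cochet-Bonnet testing isn't established, so check there too.

**The decision**

Whatever your model, compare treated and control eyes with and without release blinks at every time point. If the comparisons agree, state your scoring rule and proceed. If they disagree, report both, and don't infer hypersensitivity from the pooled score alone.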